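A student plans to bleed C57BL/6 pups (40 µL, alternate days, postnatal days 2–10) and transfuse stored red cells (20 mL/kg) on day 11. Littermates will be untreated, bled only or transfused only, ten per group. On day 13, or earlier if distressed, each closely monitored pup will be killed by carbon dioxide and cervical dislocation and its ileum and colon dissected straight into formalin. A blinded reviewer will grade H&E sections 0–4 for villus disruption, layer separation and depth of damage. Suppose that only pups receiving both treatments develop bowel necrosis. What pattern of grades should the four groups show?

Young mice tolerate carbon dioxide longer than adults, and the bowel lining is sensitive to both oxygen deprivation and post-mortem decay, so it is worth asking whether the killing method could mimic injury. For that to happen, the gut would need to remain hypoxic or unfixed long enough to change visibly. Lifting of the villus tips generally takes tens of minutes, and deep necrosis takes hours. Here, exposure lasts minutes, cervical dislocation ensures death, and the tissue goes straight into formalin. Any slight artefact would also be shared by all four groups, so it could not produce necrosis in just one.

The grades should therefore follow the treatments. Untreated pups should score mostly 0, with intact ileal villi, orderly colonic crypts and closely apposed wall layers. An occasional 1 may arise from handling or sectioning. Bled-only and transfused-only pups should also score 0–1, overlapping with the untreated group, since neither treatment alone causes necrosis under this supposition.

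Pups that were both bled and transfused should score clearly higher, with affected animals at roughly 2–4. Depending on the exact scale, their sections should range from villus disruption with separation of the mucosa from underlying layers, through mucosal sloughing, to full-thickness necrosis. Colonic grades will rest on epithelial damage, separation and depth, because the colon lacks villi. Some spread is expected, since lesions are patchy and pups differ in susceptibility. Those killed early for distress will probably be among the highest scorers and belong in the analysis.

The overall pattern is three groups with medians near 0 and one with a median of roughly 2–3, provided most of its pups are affected. This indicates an interaction, in which anaemia and transfusion together cause damage that neither causes alone.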